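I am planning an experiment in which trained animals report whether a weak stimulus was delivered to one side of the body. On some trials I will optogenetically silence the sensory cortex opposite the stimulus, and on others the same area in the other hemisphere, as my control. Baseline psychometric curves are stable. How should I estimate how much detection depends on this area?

Subtracting one hemisphere's result from the other's could greatly overstate the dependence. Contralateral silencing can incline animals toward "no" and ipsilateral silencing toward "yes", so the difference adds two biases to any sensory loss. Even against laser-off trials, the contralateral bias remains.

Add trials that silence both hemispheres simultaneously. Interleave them with contralateral, ipsilateral, light-off-brain and laser-off trials at every amplitude, including zero. Keep the light per site equal, and record to confirm similar suppression.

For each condition, fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))), where b0 is bias and b1 is sensitivity, and compare with laser-off. Look for opposite unilateral shifts in b0 and false alarms that disappear bilaterally. If they cancel, the remaining bilateral loss of b1 estimates the sensory contribution. Plan enough animals for a small effect, which unilateral fits can miss altogether.

The evidence comes from passive whisker detection, and results from other labs are mixed, so verify cancellation in your own animals before interpreting the estimate.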